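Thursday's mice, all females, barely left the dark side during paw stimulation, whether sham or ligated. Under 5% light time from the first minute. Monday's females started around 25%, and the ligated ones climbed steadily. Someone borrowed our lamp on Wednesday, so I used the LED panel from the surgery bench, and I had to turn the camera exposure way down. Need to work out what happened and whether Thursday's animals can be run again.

The LED panel was almost certainly too bright. I had to cut the camera exposure, and shams and ligated mice both hid from the first minute, before the pokes could have taught them anything. The light was probably aversive enough to outweigh the paw stimulation.

To confirm, I'll measure lux at floor level on both sides under the panel and under our own lamp. Then I'll go back to the lamp, or dim or raise the panel to match. A bluer LED can look brighter to mice at equal lux, so the real check is whether a few spare females give about 25% light time without stimulation. If they still hide under the original lamp, I'll look for odor or noise in the room.

Thursday's animals can probably be rerun, but that session is excluded for all of them as a lighting fault. I'll rest them about a week, recheck von Frey thresholds, and start with five to ten unstimulated minutes. If they're back near 25%, I'll go ahead, analyzing them separately against their own shams because they now differ from Monday's in experience and days since surgery. If they still avoid the light, I'll keep them for reflex measures and use fresh mice for avoidance.

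The lamp gets a label with its height and target lux, and I'll take a reading before every session.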